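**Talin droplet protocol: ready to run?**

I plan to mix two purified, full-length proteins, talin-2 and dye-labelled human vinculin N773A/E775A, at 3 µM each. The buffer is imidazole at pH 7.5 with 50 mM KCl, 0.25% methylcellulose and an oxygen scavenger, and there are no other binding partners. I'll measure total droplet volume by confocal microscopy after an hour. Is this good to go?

**Best answer**

Not yet, because you assume that taking away one support will topple a state that may have two. If the other holds, the one you removed looks irrelevant. Something similar happens in non-replicating HIV particles gently opened with a pore-forming peptide. They still make DNA without an added capsid stabiliser, possibly because leftover membrane supports the core, so the stabiliser seems dispensable.

Vinculin is held shut by two head–tail contacts, and your mutant loosens just one. Expect essentially no droplets, which you could misread as evidence that vinculin's closure isn't what prevents condensation.

Change the construct before you add more crowder. To engage closed talin-2 unassisted, full-length vinculin needs both contacts broken, so keep N773A/E775A and add K944Q, R945Q and K1061Q in the tail. Don't swap in the talin-binding D1 domain, which also fails, probably because it can't connect talin dimers. Keep your buffer, count the salt carried in with the stocks, and titrate from 1 to 6 µM.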